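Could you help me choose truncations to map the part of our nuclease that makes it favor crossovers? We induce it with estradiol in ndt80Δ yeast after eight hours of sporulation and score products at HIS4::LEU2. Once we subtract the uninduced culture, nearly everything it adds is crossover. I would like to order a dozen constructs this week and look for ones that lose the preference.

Retest the full-length enzyme with new breaks shut off before ordering anything. Arrested cells keep breaking their DNA, and your nuclease probably cuts young intermediates destined to become noncrossovers, so subtraction can manufacture a preference.

Using Rec104 anchor-away, let junctions accumulate for about seven hours, then add 1 µg/mL rapamycin. Induce about an hour later, provided products plateau with rapamycin alone. Within the induced culture, divide crossovers gained since induction by noncrossovers gained. Design truncations only if that ratio stays well above one, since otherwise there is no strong preference to map.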